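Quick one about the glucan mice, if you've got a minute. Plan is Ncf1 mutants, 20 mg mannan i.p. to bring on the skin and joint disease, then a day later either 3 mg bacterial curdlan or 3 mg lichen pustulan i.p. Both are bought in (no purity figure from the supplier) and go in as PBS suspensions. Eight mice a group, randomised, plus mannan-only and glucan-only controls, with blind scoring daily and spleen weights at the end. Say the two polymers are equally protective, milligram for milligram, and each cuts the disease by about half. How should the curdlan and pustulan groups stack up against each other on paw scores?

Let's put mannan-only at an illustrative peak paw score of 12. If each polymer halves the disease, both treated groups land near 6, unless something makes the delivered doses unequal or adds an effect of its own.

First, we are weighing powder of unknown purity. Suppose one is 95% glucan and the other 80%, so we give 2.85 mg against 2.4 mg. Even if protection scaled directly with dose, that would separate the groups by roughly one point, which is within ordinary scatter for eight mice. We would need something like a twofold difference in content to open a clear gap, and that is unlikely for purified commercial polysaccharides.

Second, the impurities might be active. Curdlan comes from a Gram-negative bacterium and could carry endotoxin, while pustulan could carry other lichen polysaccharides. However, curdlan is normally recovered through alkali, which inactivates much of the endotoxin, and any remainder arrives a day after a huge innate stimulus of 20 mg mannan. Likewise, a little lichen mannan adds almost nothing to that dose. A badly contaminated lot is possible, but nothing here points to one, and the glucan-only mice would flag gross inflammatory activity.

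Third, curdlan is insoluble and pustulan dissolves poorly in the cold, so they may persist differently in the peritoneum. That is already part of the equal potency we have assumed. We just need to keep the suspensions well mixed so that the full dose leaves the syringe.

So we should expect the curdlan and pustulan curves to overlap, both at about half the mannan-only paw score, with any gap small and in no predictable direction. With eight mice per group, we would describe that as similar protection, since a modest difference in potency could look the same.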